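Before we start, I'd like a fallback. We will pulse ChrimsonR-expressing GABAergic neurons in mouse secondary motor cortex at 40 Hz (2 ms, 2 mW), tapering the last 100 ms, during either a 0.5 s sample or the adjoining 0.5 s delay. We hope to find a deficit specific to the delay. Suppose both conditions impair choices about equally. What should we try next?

Rebound is the usual suspect, but your taper is there to handle it. Consider instead that your two treatments are distinguished only by timing, with no gap between them. Activity that has been shut off by recruiting inhibition can stay off much longer than channel or synaptic time constants suggest. This is unexplained, and fading the stimulus cannot be assumed to prevent it.

Your sample condition might thus silence both sample and delay. Equal deficits would look like a continuous requirement for cortex, and you could abandon a correct hypothesis.

Try fewer pulses, ideally from the outset. Driving these neurons through ChrimsonR at around 10 Hz can silence cortex fully, and faster trains can extend the inhibition into the following epoch. Since support for that figure is modest, record from awake, expression-matched mice at 5, 10, 20 and 40 Hz, following recovery for several seconds. Repeat the behavior at the lowest rate that gives nearly complete suppression and quick recovery. If spillover caused the sample deficit, that deficit should shrink while the delay deficit remains.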